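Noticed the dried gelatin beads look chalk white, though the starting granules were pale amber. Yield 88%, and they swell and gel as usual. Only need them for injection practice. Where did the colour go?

The colour is almost certainly still there, just hidden by light scattering. White is normal for dried gelatin beads.

The starting granules are large and glassy, so light travels a fair distance through them and enough blue is absorbed to make them look amber. Tiny beads have far more surfaces, which bounce light back out before much is absorbed. It's the same reason brown bottle glass grinds to a pale powder and beer has a white head. Any roughness or pores left by drying add to the chalky look. Washing may have removed a little coloured material too, but that isn't needed to explain it.

If you're curious, melt some beads in warm water beside the same concentration of starting granules, say 10% at 40 to 50 °C. Provided the beads aren't crosslinked, both should give a similar straw colour.

With an 88% yield and normal swelling and gelling, go ahead and use them for injection practice. Keep the jar tightly closed so they don't cake, and hydrate only what you need for each session, as wet gelatin spoils quickly.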